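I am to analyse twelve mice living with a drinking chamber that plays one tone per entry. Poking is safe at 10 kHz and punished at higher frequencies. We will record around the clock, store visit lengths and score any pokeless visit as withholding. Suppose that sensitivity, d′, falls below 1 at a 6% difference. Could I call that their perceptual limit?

I would be averaging over events that needn't be of one kind, and an effect confined to one kind fades in the mixture. I remember seedlings moved onto fluridone: branching rises on old root and falls on new, so the total can hardly move.

My mixture would dilute instead. Mice that dart through probably aren't trying to drink, yet each safe-tone dart becomes a false alarm. That lowers d′, so 6% could understate their acuity.

Before claiming anything, I'll plot safe-visit durations and set a cutoff just beyond any sharp peak of short, pokeless stays. I'll remove everything below it for both tones, keeping longer pokeless visits. Some darts will be real escapes from the punished tone, so I'll give both filtered and unfiltered thresholds.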